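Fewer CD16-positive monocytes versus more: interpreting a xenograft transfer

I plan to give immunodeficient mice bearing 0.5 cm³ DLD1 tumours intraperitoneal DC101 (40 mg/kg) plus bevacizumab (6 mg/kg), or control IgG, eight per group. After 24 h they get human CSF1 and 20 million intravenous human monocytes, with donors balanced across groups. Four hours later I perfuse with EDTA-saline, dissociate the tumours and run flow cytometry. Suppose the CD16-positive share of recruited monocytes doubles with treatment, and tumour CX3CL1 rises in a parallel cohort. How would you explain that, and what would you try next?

DC101 blocks mouse VEGFR2 and bevacizumab neutralises tumour-derived human VEGF, so the combination strongly reduces VEGF signalling to tumour vessels. VEGF can dampen endothelial inflammatory responses, and CD16-positive monocytes express abundant CX3CR1, making increased CX3CL1 a plausible link.

Vessel pruning or tumour shrinkage could also alter recruitment. Over 28 hours, however, tumour size should change little, and although perfusion may shift, reduced delivery should affect both subsets broadly alike. Anatomy would have to favour one subset more than twofold, which is unlikely to be the main effect.

A doubled share could also reflect fewer CD16-negative cells. With the CD16-positive count unchanged, moving from 10% to 20% would require the others to fall by about 55%. Counting beads and tumour weights will settle this. Finally, EDTA perfusion removes most intravascular cells, but CX3CL1 can tether cells independently of integrins, so some recovered cells may still be luminal. That affects whether recruitment can be called extravasation.

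The likeliest explanation is that VEGF blockade raises CX3CL1 and favours capture and retention of CD16-positive monocytes, although the parallel rise alone does not establish causation. The next experiment should repeat the transfer with and without CX3CR1 blockade on the human cells, reporting each subset per gram and giving intravenous anti-human CD45 shortly before harvest to mark luminal cells. Species-specific CX3CL1 assays and CD31 co-staining would identify its source and check vessel density. Loss of the enrichment with CX3CR1 blockade would support the mechanism, whereas persistence would point to other adhesion or chemokine signals.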